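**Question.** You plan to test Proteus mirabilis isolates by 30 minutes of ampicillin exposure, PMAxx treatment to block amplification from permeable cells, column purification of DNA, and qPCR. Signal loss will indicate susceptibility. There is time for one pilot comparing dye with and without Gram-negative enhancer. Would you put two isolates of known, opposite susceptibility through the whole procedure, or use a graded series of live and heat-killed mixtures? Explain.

**Model answer.** Carryover of broth or drug might inhibit the PCR, but column purification deals with that.

More serious is that the treatment acts on the barrier that controls the signal. Anything that alters a reporter's workings can be mistaken for a change in what it reports. In yeast, mating pheromone raises reporter fluorescence even from unregulated promoters, for unknown reasons, so control reporters must receive pheromone too.

Here the reporter is dye exclusion, and its loss in surviving cells would give false susceptibility. In E. coli, enhancer can silence ampicillin-exposed resistant cells, possibly owing to wall stress. Proteus may behave similarly, and drug-free mixtures could never show it.

I would therefore use the two isolates, each with and without ampicillin, under no dye, 25 µM PMAxx, and dye plus enhancer. Calculate ΔCt as Ct with dye minus Ct without. In an acceptable condition, exposed resistant cells should resemble live controls, and susceptible cells should give larger values. That choice holds for ampicillin only, since in E. coli tetracycline requires the very enhancer that spoils the ampicillin test.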